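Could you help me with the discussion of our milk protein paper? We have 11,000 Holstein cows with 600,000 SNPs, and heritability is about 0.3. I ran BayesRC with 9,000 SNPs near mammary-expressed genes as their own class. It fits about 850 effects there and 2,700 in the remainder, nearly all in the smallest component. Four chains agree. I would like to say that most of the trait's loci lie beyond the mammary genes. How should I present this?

Before making that claim, refit the model to simulated traits whose causal variants all lie in your mammary class. This shows how many outside effects appear when nothing is missing. BayesRC struggles to place tiny effects, and the remainder offers plenty of correlated stand-ins. Such leakage might explain a small part of your 2,700 or nearly all of it, and agreeing chains cannot tell you which.

Use the genotypes of the same 11,000 cows, the same two classes and a heritability of 0.3. After the all-inside case, relocate a quarter, half and three quarters of the causal variants to the remainder. Fit several replicates of each, and compare counts by class and component with your real table.

In the paper, list every scenario that matches. If the all-inside case is among them, say that the counts demonstrate neither outside loci nor complete capture. If only scenarios with most causal variants outside match, your claim has support.

Meanwhile, you can report roughly twentyfold enrichment, from (850/9,000)/(2,700/591,000), noting that this is probably an underestimate.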